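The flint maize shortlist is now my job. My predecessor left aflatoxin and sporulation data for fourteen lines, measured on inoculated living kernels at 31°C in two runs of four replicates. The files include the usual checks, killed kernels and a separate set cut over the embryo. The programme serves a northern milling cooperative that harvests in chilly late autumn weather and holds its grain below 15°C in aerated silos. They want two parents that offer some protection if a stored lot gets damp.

Is 31°C enough for this decision? It would not be if the grain were harvested or stored hot. Near 35°C, a resistant kernel can lose its advantage while Aspergillus flavus remains productive, and I would then retest every finalist at the local high temperature. This cooperative harvests in the cold and stores below 15°C, so that cause of failure is absent. I will use the existing assay.

First I will make sure that the resistant and susceptible checks separated in each run and that the killed kernels supported ample toxin. Then I will analyse log toxin by line, blocking on run, and rank the means with their uncertainty. Spore counts get their own analysis, because a low-toxin line can still sporulate freely.

Next I will look at how the leaders behaved when cut, since handling damages some grain and intact rankings may not hold. The two with the best low-toxin record, supported by those other measures, go forward. My report will describe this as mature-kernel resistance and leave preharvest claims to field trials.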